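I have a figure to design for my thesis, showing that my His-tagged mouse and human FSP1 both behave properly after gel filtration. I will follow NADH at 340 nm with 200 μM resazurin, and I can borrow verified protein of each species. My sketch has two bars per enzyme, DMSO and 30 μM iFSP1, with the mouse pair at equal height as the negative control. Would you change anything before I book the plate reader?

Yes, swap the bars for curves. Your mouse bar will drop substantially, because iFSP1 inhibits the purified mouse enzyme in this assay too. Its IC50 is about 13 μM, against 0.3 μM for human.

Preincubate your proteins and the borrowed references for 10 minutes with an inhibitor series spanning both values, matching each protein's concentration to its reference. Normalize initial slopes to DMSO and fit against log dose over three independent runs. Overlay each preparation on its species' reference, and present agreement between those curves as your evidence of proper behavior.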